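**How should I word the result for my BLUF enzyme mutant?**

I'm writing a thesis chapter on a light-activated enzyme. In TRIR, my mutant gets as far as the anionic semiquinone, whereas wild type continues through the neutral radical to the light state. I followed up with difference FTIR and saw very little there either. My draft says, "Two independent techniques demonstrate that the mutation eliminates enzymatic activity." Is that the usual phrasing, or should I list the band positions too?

**Accepted answer**

List the bands, but drop the claim about activity. Your techniques can overlook a functioning enzyme for separate reasons. TRIR may miss a low-yield state that lives long enough to build up under a lamp. Difference FTIR loses whatever fraction was in the active shape before you turned the lamp on.

What you need is an enzyme assay with the light left on. Run mutant and wild type through a substrate series, fit v = kcat[E][S]/(KM + [S]), and give both constants plus kcat/KM. Include unilluminated samples and compare their raw rates, since fold activation obscures a raised baseline. If your readout is coupled, cross-check by quenching first and adding the detection reagents afterward.

Take a UV-visible spectrum under sustained light, too. A flavin band that moves just a few nanometers to the red is a reason to suspect function.

Your mutant could still prove dead, as the evidence for exceptions is limited. Meanwhile, try: "No light state was resolved and structural changes were small; catalysis during continuous illumination remains untested."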